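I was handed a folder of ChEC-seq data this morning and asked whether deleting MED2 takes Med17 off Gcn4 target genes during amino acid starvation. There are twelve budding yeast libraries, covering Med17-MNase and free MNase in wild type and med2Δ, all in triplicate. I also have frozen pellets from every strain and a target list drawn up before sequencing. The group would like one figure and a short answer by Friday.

My instinct is to divide each fusion track by its matching control, but that assumes the deletion leaves the control alone. Free MNase is expressed from a promoter, and this is a transcription mutant. More enzyme or more open chromatin could change its cutting in ways that survive depth scaling. If control signal doubled, I would report that half the binding had gone when none had.

So I'll blot the pellets for both proteins and overlay the scaled control tracks. If either check shows a genotype difference, I need a denominator from inside each library. Transcription end sites suit this because they are nucleosome-depleted, should carry no Mediator, and saw the same enzyme dose and digestion as the promoters.

For every gene, I'll sum the 500 bp upstream of the transcription start, minding strand, to get U. The 500 bp centered on its end site gives T. I'll convert both to counts per million and average the replicates that agree. Then I'll calculate E = log2(U/T) per strain and D = E(med2Δ) − E(wild type), and compare E across the Gcn4 targets with a Wilcoxon rank-sum test.

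Free MNase gets its own E, plotted alongside and never divided out or subtracted. It should be low and similar in both backgrounds, with wild-type Med17 well above it. If it moves as far as Med17 does, I can't credit binding.

I'll set a minimum T where replicate ratios turn erratic, then rerun without end windows that overlap a neighbor's bound upstream region. If Med17 binds gene ends, or the deletion selectively changes their accessibility, this reference is unusable.

The approach has little validation, so Friday's answer will concern relative enrichment across the set, with no single-gene calls. I could miss small changes, especially if the fusion cuts weakly, and lower signal from a scarcer fusion would remain ambiguous. I'll propose ChIP as confirmation.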